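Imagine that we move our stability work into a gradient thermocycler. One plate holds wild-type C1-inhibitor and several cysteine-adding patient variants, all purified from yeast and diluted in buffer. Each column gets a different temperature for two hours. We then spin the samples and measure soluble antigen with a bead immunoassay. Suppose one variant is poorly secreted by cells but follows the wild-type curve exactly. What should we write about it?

Each point comes from protein that escaped aggregation in the liquid you put in that well. However many temperatures you run, you have sampled one medium. So write "matches wild type in this buffer". Yeast-made Arg378Cys C1-inhibitor matches in buffer too, yet is less heat-stable in 30% Ficoll. Crowding might be why, though so might Ficoll's chemistry. Our variant could be hiding a similar gap. Given its poor secretion, heat it beside wild type with and without 30% Ficoll, and compare soluble fractions within each medium, using matched cold controls.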